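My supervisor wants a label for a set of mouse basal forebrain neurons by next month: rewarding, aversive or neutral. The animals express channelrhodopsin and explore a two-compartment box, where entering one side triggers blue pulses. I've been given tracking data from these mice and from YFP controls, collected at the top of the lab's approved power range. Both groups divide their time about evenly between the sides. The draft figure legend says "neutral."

Before I accept that word, I need to ask what an even split at one power tells me. It would settle things if preference always strengthened with stimulation. But an activation effect can fade or switch direction as light increases, so these mice might seek or avoid gentler pulses. A bigger cohort at the same power would leave that question untouched.

I'll schedule sessions at 1, 5, 20 and 100 percent of the original power, counterbalancing order and stimulated side. Frequency and pulse width will stay fixed, and I'll meter the light at the fiber. YFP mice get every level too, as I can't assume their response to light is constant.

My effect at each level is the opsin group's mean time on the stimulated side minus the YFP mean. I'll attach confidence intervals, correct across levels, and fit a group-by-power interaction that accounts for repeated sessions. I'll also inspect speed, because a mouse that stalls can look as though it prefers a side.

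I only know of narrow evidence for this, from flies, so any effect must hold up in naive mice. Whatever label I give will name the powers it applies to.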